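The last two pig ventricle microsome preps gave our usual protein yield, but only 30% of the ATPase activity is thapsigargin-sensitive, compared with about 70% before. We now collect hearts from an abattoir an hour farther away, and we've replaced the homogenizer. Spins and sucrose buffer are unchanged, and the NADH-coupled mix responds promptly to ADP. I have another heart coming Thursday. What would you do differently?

My first bet is the longer journey, since warm ischemia damages SERCA without reducing protein yield. Get the heart straight after slaughter, open it, rinse with ice-cold saline, and transport 1 cm strips in cold buffer buried in ice. Homogenize with fresh protease inhibitors and 1 mM DTT.

The new homogenizer could also be heating the sample or fragmenting mitochondria. On Thursday, split the tissue between your current settings and three gentler 10-second bursts, cooling between them.

Compare absolute thapsigargin-sensitive activity per mg, ideally alongside a good frozen prep. Recovery in both halves implicates transport, while recovery only with gentler treatment implicates homogenization. If background has risen and 5 mM azide removes it, suspect mitochondria and repeat the clearing spin. If both halves remain poor, ask about scalding and delays before heart removal.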